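Molecules often bind with help from whatever surrounds them, so testing them in isolation can conceal an interaction. Take Bcl-xL, which inhibits a calcium-release channel. Without its membrane anchor it still folds, but the inhibition can vanish. The anchor possibly gathers it at the membrane or touches the channel.

Or take antibodies that recognise a sugar patch on HIV. Try to remove them from plasma with one detached envelope subunit, and many stay behind, perhaps preferring the assembled envelope or different sugars. Each time, the convenient piece gives a misleading negative.

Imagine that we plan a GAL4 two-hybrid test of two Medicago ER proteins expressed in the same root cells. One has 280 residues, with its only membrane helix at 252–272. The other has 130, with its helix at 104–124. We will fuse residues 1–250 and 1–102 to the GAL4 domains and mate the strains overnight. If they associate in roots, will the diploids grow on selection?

Compare those numbers and you'll see that we too have chosen convenient pieces, leaving behind anything the remainder contributes to binding. Both constructs stop short of their anchors, just like trimmed Bcl-xL. They may grow if the cytosolic domains suffice, but we could equally be looking at blank plates from real partners.

You might object that anchored proteins could never activate a nuclear reporter. They can, selectively, although nobody knows the route, and deleting the anchor can destroy that signal. So make residues 1–280 and 1–130 your primary constructs, with GAL4 domains at the N-terminus, in both orientations. Test the shorter versions beside them and confirm their expression. Include empty vectors and an unrelated tail-anchored ER protein, and confirm any selective positive by co-immunoprecipitation in plants.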